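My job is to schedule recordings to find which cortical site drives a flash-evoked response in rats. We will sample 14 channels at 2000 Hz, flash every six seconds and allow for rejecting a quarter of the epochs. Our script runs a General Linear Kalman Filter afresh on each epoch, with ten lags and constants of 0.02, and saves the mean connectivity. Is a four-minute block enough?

That is a lot of adjustable coefficients, and if they adapt too fast they will describe noise. This happens when trials are fitted jointly at such settings, and counting trials would be pointless if false connections were going to swamp the driver.

The extra speed, however, comes from many trials updating one model, and our script never does that. Each epoch gets its own fit, and averaging damps the chance links. So this is just arithmetic. Four minutes gives 40 flashes and about 30 usable epochs, beyond the rough guide of 20 at which gains level off. I will book four-minute blocks and use the script unchanged.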